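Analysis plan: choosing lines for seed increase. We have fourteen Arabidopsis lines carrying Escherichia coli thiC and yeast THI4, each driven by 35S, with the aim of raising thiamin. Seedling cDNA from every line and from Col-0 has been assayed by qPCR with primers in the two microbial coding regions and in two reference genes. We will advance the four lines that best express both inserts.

We will rank lines directly on these readings. Coding-region assays mislead when plants carry extra copies of their own THIC and THI1, because falling native expression can hold the combined signal near normal while free thiamin climbs. Our primers target microbial genes, so native transcripts do not contribute.

After confirming that Col-0 and controls without reverse transcriptase are negative, we will normalize to the reference genes and scale each target to a weak confirmed expressor. The four lines strongest for both will advance, and their vitamin content will be measured afterward.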